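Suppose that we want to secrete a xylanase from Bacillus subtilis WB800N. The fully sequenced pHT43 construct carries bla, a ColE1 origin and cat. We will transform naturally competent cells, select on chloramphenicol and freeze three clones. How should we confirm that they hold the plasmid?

A cloning error is the usual fear, but sequencing has dealt with that. What remains untested is the assumption that a heavily engineered host is blank. Established stocks have unlisted gains and losses, which get credited to the experiment. A favourite group B Streptococcus strain, for example, lacks a DNA-methylating system common in its lineage, so ordinary relatives seem to overexpress one gene.

Here the peculiarity is a gain, and it inflates apparent success. WB800N has a pBR322-derived plasmid in its chromosome, including bla, the ColE1 origin, part of tetA and a disrupted cat. Backbone PCR should be positive without transformation, and the vector can recombine there, giving resistant clones with no free plasmid.

Restreak several candidates and process the untransformed host alongside. Treat with 1 mg/mL lysozyme for 30 minutes at 37 °C, miniprep, and run uncut and digested DNA beside the original construct. Freeze only clones showing free plasmid and every expected fragment, both absent from the host.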